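A single voxel at the brain's surface can hold both grey matter and cerebrospinal fluid. In blood-flow MRI, the standard correction assumes that the fluid gives no signal, although labelled water does reach it. The fit hands most of that signal to the grey matter, and overstates its blood supply.

Users of any instrument can meet this problem. Declaring a contribution to be zero leaves it in the data, where it is attributed to something else. Consider a typical request for our growth rooms.

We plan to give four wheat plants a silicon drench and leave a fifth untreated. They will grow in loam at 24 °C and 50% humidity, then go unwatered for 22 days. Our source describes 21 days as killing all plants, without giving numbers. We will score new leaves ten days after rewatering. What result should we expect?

Your plan effectively enters untreated survival as zero, so the only thing left to explain a living plant is the drench. Unaided recovery is your fluid signal, and silicon is your grey matter. You may therefore see apparent protection even from an inert drench. If every plant had an even chance, at least two of the four would recover 69% of the time, and your control would die in half of all runs. An imager can add the missing term to existing scans, but you will need more plants.

We cannot predict your true baseline. A claim that all plants die may rest on one, and slightly harsher conditions can still leave half alive. Treat it as unverified, and book space on the assumption that controls will recover. Randomise about 26 plants to each group to distinguish 90% survival from 50%, and dry them side by side. Six each is the minimum, and reveals only very large effects. If you run the original five and get two treated survivors beside a dead control, report that the trial cannot tell whether silicon helps.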